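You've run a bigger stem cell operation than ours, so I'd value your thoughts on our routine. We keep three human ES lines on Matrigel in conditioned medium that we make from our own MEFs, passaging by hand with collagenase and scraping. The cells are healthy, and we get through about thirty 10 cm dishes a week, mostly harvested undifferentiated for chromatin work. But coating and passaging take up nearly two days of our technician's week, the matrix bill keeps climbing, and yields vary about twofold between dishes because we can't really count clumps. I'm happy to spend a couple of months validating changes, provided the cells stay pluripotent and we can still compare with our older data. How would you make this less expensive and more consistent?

I'd switch to counted single-cell passaging and cut the matrix per dish, while keeping your conditioned medium. That tackles labour, cost and variability with the least risk to comparability.

1. Bank and karyotype all three lines first, and store chromatin from the current method as your reference. Pilot the changes on one line.
2. Replace collagenase and scraping with Accutase for 5 to 7 minutes, adding 10 µM Y-27632 for the first 24 hours only. Try 15,000 to 30,000 cells/cm², then fix the density and harvest day for each line. This should remove much of the twofold spread.
3. Titrate Matrigel at your current concentration, half and a quarter, and reserve a lot that works. Coat a week's dishes at once and refrigerate them sealed and wet.
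4. Alongside that, test laminin-511 E8 fragment (iMatrix-511) added straight to the cell suspension at about 0.125 to 0.25 µg/cm². It eliminates coating, so it may win once you count labour.
5. Pool conditioned medium into large frozen batches, adding bFGF at use, and replace the thirty dishes with about ten T175 flasks if your fixation protocol allows.
6. Run old and new methods in parallel for at least five passages. Compare yield, OCT4 and TRA-1-60 by flow, three-lineage differentiation, and RNA-seq plus a familiar ChIP in triplicate. Accept the change if differences are similar to those between your usual replicates.

The main risk is that single-cell passaging selects for variants, particularly 20q11.21 gain, which ordinary karyotyping often misses. Check by qPCR or SNP array, and return to the bank every ten passages or so. I'd maintain small stocks as clumps using 0.5 mM EDTA, and use single cells only for the last two or three expansions. EDTA throughout is also your fallback if a line dislikes Accutase.

With continuous 10 µM Y-27632, hESCs in conditioned medium can attach and self-renew on untreated polystyrene with no coating at all, seeded at about 10,000 cells/cm² and split every 3 to 4 days. That removes the matrix bill, but they grow mostly as separate cells with an altered cytoskeleton, and their genetic stability is uncertain. I'd avoid it when matching older chromatin data, and for new projects put it through the same validation and genetic checks.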